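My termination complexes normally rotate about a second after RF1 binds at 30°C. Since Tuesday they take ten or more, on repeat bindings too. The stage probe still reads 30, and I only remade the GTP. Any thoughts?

My bet is the new GTP. Assuming RF3 is driving rotation, too little GTP or too much GDP would lengthen the wait at every binding. Slow peptide release doesn't fit, because the peptide should be gone on repeat bindings.

In order of likelihood, I'd consider these:

1. The stock is dilute or hydrolyzed. Check its concentration at 253 nm (13,700 per molar per cm), though absorbance won't reveal GDP. Remake it on ice from another lot and freeze single-use aliquots.
2. The stock has shifted your buffer. Unneutralized GTP can lower the pH, and any change in added magnesium affects rotation. Check the final mix's pH, bring the stock to pH 7, and match your old magnesium recipe.
3. RF3 has coincidentally lost activity. Thaw a fresh aliquot.
4. The sample is colder than the stage. An unheated immersion objective draws heat away, so check any objective heater and measure inside a dummy channel.

For the quickest test, run three channels on one slide: your new GTP, borrowed working GTP at 1 mM, and yours pretreated with 3 mM PEP and 0.05 mg/mL pyruvate kinase in reaction buffer for 15 minutes at 37°C. If both alternatives restore the rate, it was GDP. If only the borrowed stock does, suspect concentration, pH or magnesium. If neither does, move on to RF3 and temperature.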